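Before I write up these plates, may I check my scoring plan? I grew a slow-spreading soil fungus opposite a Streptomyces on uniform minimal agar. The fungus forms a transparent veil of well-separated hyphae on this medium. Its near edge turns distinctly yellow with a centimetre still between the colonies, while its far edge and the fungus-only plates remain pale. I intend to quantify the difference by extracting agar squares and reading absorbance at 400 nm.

Go ahead with the plates you have. Feeding a fungus across the whole dish causes trouble when it builds a thick mat, where induced colour can be almost invisible, possibly for lack of enough inducer per cell. Yours already grows as a transparent veil, so there is no reason to move it to nutrient-free agar with feeding plugs.

Cut equal squares from the near edge, the far edge and matching control positions. Extract them in equal volumes, subtract an agar blank, and compare the near-minus-far differences, counting each plate as one replicate.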